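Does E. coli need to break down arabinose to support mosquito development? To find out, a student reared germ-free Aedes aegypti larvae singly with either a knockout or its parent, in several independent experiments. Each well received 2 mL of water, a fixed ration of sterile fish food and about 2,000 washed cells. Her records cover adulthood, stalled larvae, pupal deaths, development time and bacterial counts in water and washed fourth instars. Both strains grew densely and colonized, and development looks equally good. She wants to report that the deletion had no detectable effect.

A normal result can mislead when larvae start with around 10⁸ CFU/mL. They digest those cells, and nutrients made in rich medium probably compensate for the missing pathway. Whether that can happen here follows from where the biomass came from.

The starting density is the number of cells added divided by the volume, so N₀ = 2,000 / 2 mL = 10³ CFU/mL. If the population later reaches density N, the inoculum's share of it is roughly N₀/N, assuming similar cell sizes. Even at N = 10⁶ CFU/mL, that share is only a thousandth. Her wells received 100,000 times fewer cells than a heavy inoculum would deliver, and both strains then grew densely. Nearly all the bacteria eaten were therefore made on fish food, and the ordinary comparison is the right one.

1. Code each larva as having reached adulthood or not, keeping stalled larvae and pupal deaths in the denominator.
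2. Fit a binomial mixed model, logit(p) = a + b × knockout + u. Here p is the probability of adulthood, knockout is 1 for the mutant and 0 for the parent, and u is a random effect for independent experiment. Larvae were housed singly, so no flask effect is needed.
3. Report the odds ratio, exp(b), with its confidence interval and the proportion of adults for each strain. The interval shows how large a defect remains compatible with the data.
4. Compare development time, stalling and pupal deaths, since equal final proportions can conceal a delay.
5. Present the counts from water and larvae to document growth and colonization.

If the analysis bears out her impression, she can report no detectable effect on this diet under these rearing conditions. She has no need to repeat the experiment at another dose.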